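When you delete the GABA-A γ2 subunit from adult neurons to remove inhibition, you might expect living, overactive cells for the rest of the experiment. In the mouse paraventricular hypothalamus (PVH), neurons instead die. Injecting AAV-Cre-GFP into γ2 flox/flox mice aged 8–10 weeks initially looks successful: γ2 is gone by four weeks, inhibitory currents fall and neurons depolarize. But cleaved caspase-3 is abundant eight weeks after injection, and tissue loss is visible at twelve. The onset of death is unknown, so don't assume four weeks is safe.

The apoptosis depends on losing γ2, and is not produced by the virus or surgery alone. Excitotoxicity is a likely but unproven explanation, with lost synaptic or trophic support an alternative. Chronic excitation does not always kill, since the bacterial sodium channel NaChBac raises PVH firing without increasing cleaved caspase-3.

The deletion mice become obese and lose daily rhythms in feeding, energy expenditure and locomotion. Neuron loss may contribute, but these phenotypes cannot identify a lesion: obesity and flattened metabolic rhythms also occur without detectable apoptosis. Deletion can still show that the PVH matters for these rhythms, but not that rhythmic inhibition does.

Delayed death is established for adult γ2 deletion in the mouse PVH. Don't assume that other regions, subunits, partial knockdowns, females or other species are safe. Developmental deletion with Sim1-Cre lowers weight and spares the neurons, though that survival is less certain.

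To study rhythmic inhibition, replacing γ2 in adults works:

1. Combine the floxed alleles with a Cre-activated, constitutive Rosa26 γ2 copy, and inject AAV-Cre-GFP at 8–10 weeks of age. This flattens day–night differences in inhibitory currents, feeding and energy expenditure and increases weight, with no cleaved caspase-3 at 14–15 weeks after injection. Developmental replacement with Sim1-Cre changes neither weight nor metabolic rhythms.
2. Confirm that γ2 protein is constant at zeitgeber times 0, 6, 12 and 18 and near native levels before crediting the lost rhythm. An abnormal level could also explain the phenotype.

Whichever manipulation you use, stain for cleaved caspase-3 and count NeuN- or Nissl-stained neurons against injected controls, both when you measure physiology and at the endpoint. Counts matter because recordings sample only survivors, and one late caspase stain can miss earlier death. Attribute the phenotype to altered signaling rather than a lesion only if counts are normal and caspase-3 is not raised.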